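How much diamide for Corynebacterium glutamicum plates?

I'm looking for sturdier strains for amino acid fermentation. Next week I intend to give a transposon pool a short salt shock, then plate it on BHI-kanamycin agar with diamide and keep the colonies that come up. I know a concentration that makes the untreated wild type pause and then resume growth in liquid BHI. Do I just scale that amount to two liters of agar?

Pour a small series first, because a dose survivable in liquid can empty a plate. That happens with heat-shocked Bacillus subtilis DB430 ΔlipA libraries, which give no colonies within 40 hours at a fifth of the unshocked parent's growth-delaying broth dose. Your ratio is unknown. Make fresh BHI-kanamycin plates, halving your liquid concentration five times, and include the full dose and zero. Spread the salt-shocked pool at your intended density, and check at 16, 24 and 40 hours. If lawns give way directly to blanks, try intermediate doses. Make your two liters at the concentration that leaves a few well-separated colonies.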